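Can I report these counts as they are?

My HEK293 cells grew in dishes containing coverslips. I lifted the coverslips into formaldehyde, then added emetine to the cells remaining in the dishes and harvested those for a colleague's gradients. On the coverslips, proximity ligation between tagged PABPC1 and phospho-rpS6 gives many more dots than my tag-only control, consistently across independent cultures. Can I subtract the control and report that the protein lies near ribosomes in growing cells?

Best answer: Yes, you can. Inhibitors become a concern when the imaged cells meet them while alive. In that case, emetine or strong, prolonged cycloheximide can lower a regulatory protein's signal, alongside the eIF2α phosphorylation that marks initiation arrest. Your coverslips were already in fixative when the emetine went into the dishes, so they represent untreated cells.

Subtract mean tag-only dots per cell from the tagged sample's mean for each independent culture, and report the average and spread. Describe the result as proximity to phospho-rpS6, since the assay does not establish direct binding.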